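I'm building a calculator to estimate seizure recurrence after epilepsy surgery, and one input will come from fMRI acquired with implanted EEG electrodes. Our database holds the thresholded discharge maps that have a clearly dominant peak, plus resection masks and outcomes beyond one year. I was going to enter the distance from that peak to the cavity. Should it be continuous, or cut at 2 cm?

Best answer: Neither captures what matters most, which is whether any significant cluster was removed. A distant peak often accompanies a good result when the surgeon took a weaker cluster, perhaps because signal dropout around the electrodes understated the true focus.

Use a variable with four levels instead:

- The peak is inside the cavity.
- The peak is outside but within 2 cm, and its cluster overlaps the cavity.
- The main cluster is wholly spared, but another significant cluster is resected.
- No significant cluster is resected.

Only the last should trigger a poor-outcome prediction. Have this input return "indeterminate" for the middle two, without crediting them as favourable. Collapsing them into the outer levels can leave you with about four false warnings in ten, where there would otherwise be few. Even the first level means success only about half the time.

The evidence is modest and inconsistent across centres. Before release, tabulate your outcomes by level and compare negative predictive value with and without collapsing, remembering that maps from one patient are not independent.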